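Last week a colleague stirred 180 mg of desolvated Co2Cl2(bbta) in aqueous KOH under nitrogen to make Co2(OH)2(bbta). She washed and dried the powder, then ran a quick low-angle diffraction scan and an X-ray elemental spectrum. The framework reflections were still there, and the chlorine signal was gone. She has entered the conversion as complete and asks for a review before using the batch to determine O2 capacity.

Neither check establishes purity. KOH can generate substantial Co(OH)2 beside intact framework, probably by stripping out cobalt, and nitrogen cannot prevent that. A tenth of the mass as nonporous impurity would cost about a tenth of the capacity.

I recommend remaking it with a weak base in large excess. Soak 180 mg of the chloride in 180 mL of 1 M aqueous ammonia for 24 hours at room temperature, three times with fresh solution, then wash and activate. Laboratories' outcomes differ, so compare both batches by CHN analysis and diffraction out to 40° 2θ with Cu Kα radiation.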